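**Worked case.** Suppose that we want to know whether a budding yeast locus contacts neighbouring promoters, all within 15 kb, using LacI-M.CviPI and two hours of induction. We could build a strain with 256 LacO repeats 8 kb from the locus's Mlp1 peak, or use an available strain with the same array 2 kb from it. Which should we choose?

The available strain puts the probe near an anchor. That probably restricts its movement, which matters when the targets are remote. Indeed, arrays this near a nuclear pore site detect several-fold to over tenfold fewer long-distance contacts than those 6–9 kb away.

Those losses, however, concern partners beyond 30 kb or on other chromosomes. Every promoter in our question lies within 15 kb, and local contacts hold steady across these placements. The strain may well miss distant partners, but none of them enters the answer.

Use the available strain. Titrate the inducer to maximize local methylation over an enzyme-only control, count reads per nucleosome-depleted region, and accept promoters with a log2 fold change above 0.7 and an adjusted P below 0.05.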